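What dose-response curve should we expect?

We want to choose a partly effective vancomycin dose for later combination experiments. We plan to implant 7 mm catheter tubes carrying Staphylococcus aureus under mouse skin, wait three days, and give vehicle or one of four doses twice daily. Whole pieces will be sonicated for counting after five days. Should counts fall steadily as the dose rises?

Best answer

Your curve depends on delivery into a space that can close over. Once that happens, a weak response says more about entry than about the target. In amputated tadpole tails, RNA in the central supporting rod stains readily while the cut is fresh, but weakly after healing seals it, mimicking a drop in gene activity.

Your tubes have no flow, and tissue and immune cells will block them, probably restricting vancomycin entry. Sonication will still collect the protected bacteria. The curve could therefore be shallow or flat, leading you to choose too high a dose or give up on the drug.

Split the tubes lengthwise before inoculation, and implant them with the opened lumen facing down against the tissue in every group. Pilot vehicle against 55 mg/kg intraperitoneally, twice daily for five days, which can reduce S. aureus on opened pieces. The size of the response varies, so confirm it in your mice before spacing the other doses around it.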